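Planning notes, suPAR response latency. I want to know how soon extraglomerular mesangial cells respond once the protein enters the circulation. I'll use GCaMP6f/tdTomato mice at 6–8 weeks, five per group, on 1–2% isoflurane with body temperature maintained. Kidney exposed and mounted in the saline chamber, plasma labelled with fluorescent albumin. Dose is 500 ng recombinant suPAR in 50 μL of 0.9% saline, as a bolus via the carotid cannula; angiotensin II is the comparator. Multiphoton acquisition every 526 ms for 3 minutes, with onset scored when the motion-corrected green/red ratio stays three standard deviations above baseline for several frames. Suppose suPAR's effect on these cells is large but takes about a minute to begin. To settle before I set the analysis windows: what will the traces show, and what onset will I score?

The traces will show a flat green/red ratio for about a minute, followed by a clear rise, and I will score onset at roughly 60 seconds after injection, around frame 115.

Delivery from the carotid cannula to the kidney takes only seconds in a mouse, so it adds little to the latency. A large response will cross three standard deviations soon after it begins, and GCaMP6f kinetics and the 526 ms sampling add only about a second.

Could the bolus itself trigger an early false onset? The 50 μL is roughly 3–4% of blood volume, so any pressure disturbance should be small and over within seconds. Motion correction and the tdTomato ratio remove most of the effect of tissue movement, and requiring several consecutive frames rejects brief blips. It should not be mistaken for a large rise a minute later.

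I will take the baseline from pre-injection frames, set time zero at the bolus and search the whole remaining recording. Three minutes comfortably covers the onset and the rise that follows.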